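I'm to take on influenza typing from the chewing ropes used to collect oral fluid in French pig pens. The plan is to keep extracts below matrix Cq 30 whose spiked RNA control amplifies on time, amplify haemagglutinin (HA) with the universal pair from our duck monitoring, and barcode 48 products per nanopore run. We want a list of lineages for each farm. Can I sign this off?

Inhibitors in saliva are the obvious worry, but the spiked control already screens out inhibited extracts.

I'm less comfortable that the whole inventory depends on one detector borrowed from a different population. A detector responds to particular features, and versions without them get entered as nothing. Scabies slides go wrong in this way, since readers taught to find whole mites and eggs can pass over severed legs and broken shells as debris.

For me, duck viruses are the whole mites, and pig lineages may be the overlooked pieces. My lists would come out too short, and deeper sequencing couldn't restore an HA that never amplified. On European pig swabs, universal HA primers can fail more often than they work, even with plenty of virus, probably because of mismatch. I suspect the same for ropes, though I can't borrow the success rates.

So I won't sign yet. I'll align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately, and design one barely degenerate pair per lineage, spanning 180–230 bases across the cleavage site. I'll pool these at 0.2 µM per primer and run them beside the universal pair on known examples of each lineage and some strong rope extracts, amplifying another segment to check the RNA. If primer fit is the trouble, the pool should recover HA where the universal pair fails, and I'll adopt it.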